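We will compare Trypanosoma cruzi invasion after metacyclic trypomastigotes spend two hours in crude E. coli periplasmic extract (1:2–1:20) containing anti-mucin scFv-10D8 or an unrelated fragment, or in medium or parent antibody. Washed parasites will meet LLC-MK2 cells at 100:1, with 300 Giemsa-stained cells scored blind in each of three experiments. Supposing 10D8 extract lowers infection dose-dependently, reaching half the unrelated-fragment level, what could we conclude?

The final count reflects parasites that survive the extract, remain through washing, enter cells and are recognized after staining, so losses at each stage need considering.

During the two-hour incubation, bacterial components or residual extraction buffer could kill or slow parasites, and such toxicity would also be dose-dependent. However, the unrelated-fragment extract carries essentially the same material at the same dilutions. To explain the result, the 10D8 preparation would have to disable about half the parasites that the control extract spares. That is unlikely for extracts prepared in parallel, and comparison of the control extract with medium will show whether background toxicity is appreciable at all.

During washing, agglutinated parasites could be lost or delivered as clumps. This is more plausible for the bivalent parent antibody than for a predominantly monovalent scFv, and modest scFv dimerization is unlikely to remove half the inoculum. A look at motility and clumping when the washed parasites are counted would readily expose either problem. Washing also removes most free extract, limiting effects on the LLC-MK2 cells. Some bound fragment may dissociate or be shed with mucin, but that would weaken inhibition.

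At scoring, parasites attached outside cells can be mistaken for internalized ones, and a 100:1 inoculum could push the percentage of infected cells towards saturation. Neither readily produces a false, dose-dependent halving specific to 10D8, and saturation would tend to understate it.

The reasonable conclusion is therefore that scFv-10D8 specifically reduces metacyclic infection of LLC-MK2 cells, by about 50% at the most effective concentration tested, most likely by binding surface mucins and interfering with attachment or entry. Similar inhibition by the parent antibody would reinforce that reading. The experiment does not establish molar potency or distinguish blockade of an adhesion site from steric hindrance.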